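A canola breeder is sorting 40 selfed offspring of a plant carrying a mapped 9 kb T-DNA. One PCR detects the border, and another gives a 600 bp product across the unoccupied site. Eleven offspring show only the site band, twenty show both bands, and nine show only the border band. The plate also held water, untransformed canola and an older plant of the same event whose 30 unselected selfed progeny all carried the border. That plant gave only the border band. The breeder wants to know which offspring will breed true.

The older plant is a homozygote confirmed by its progeny, and it gave no site band on this very plate. Its importance follows from how the bands arise.

Each chromosome carrying the T-DNA supplies a border template. Each intact chromosome supplies a 600 bp template, which the insertion stretches to about 9.6 kb, beyond the reach of a short extension step. Zero copies therefore give the site band alone, one copy gives both bands, and two copies give the border band alone.

In an allotetraploid, that last inference can fail. With no intact target to compete for them, the primers may amplify a same-sized homeolog, making homozygotes resemble hemizygotes. The older plant offered exactly that opportunity, and nothing appeared, although its border band shows that its DNA was amplifiable. There is consequently no need to sequence the site bands.

The gel can be read as usual, giving eleven nulls, twenty hemizygotes and nine homozygotes, close to the expected 10:20:10. The breeder should keep the nine plants with only the border band.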